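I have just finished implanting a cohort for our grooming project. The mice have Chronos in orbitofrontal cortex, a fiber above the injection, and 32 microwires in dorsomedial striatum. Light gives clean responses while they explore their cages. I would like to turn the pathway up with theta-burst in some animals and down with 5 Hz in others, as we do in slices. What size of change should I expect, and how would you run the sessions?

Expect close to no change from either protocol. Slice recipes succeed in some awake preparations, but in this pathway both tend to leave responses near control levels, so predicting the opposite sign is no safer. What produces strong depression is several minutes at 60 Hz. The evidence is slim, covers only tens of minutes, and sits among mixed results from other labs, so check it in your cohort first.

1. Adjust the light for dependable responses, usually about 8–30 mW. Give 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.

2. Assign mice to theta-burst, 5 Hz for 15 minutes, 60 Hz for five minutes, or time-matched test pulses alone. For theta-burst, use four pulses at 50 Hz per burst, ten bursts at about 10 Hz, and ten repeats. The controls are essential because drift can resemble plasticity.

3. Take the peak-to-peak amplitude over the 100 ms following each pulse. Retain wires on which this significantly exceeds the preceding 100 ms during baseline.

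4. For each minute, compute 100 × amplitude / mean baseline amplitude. Subtract the controls' change from each stimulated group's change.

5. Average wires within each mouse and give a confidence interval across mice. Counting correlated wires separately can make a trivial difference look convincing.

6. Before trusting a flat result, verify evoked spiking and show that the response can move. The 60 Hz group is your positive control for depression, and cocaine at 20 mg/kg intraperitoneally serves for acute enhancement.

7. Track locomotion, since 60 Hz speeds mice up during delivery and slows them afterward.

If you see depression, do not credit frequency alone, because that train contains 18,000 pulses against theta-burst's 400. Field potentials also cannot tell you whether synapses or cortical excitability changed. Take only a validated protocol into the grooming work.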